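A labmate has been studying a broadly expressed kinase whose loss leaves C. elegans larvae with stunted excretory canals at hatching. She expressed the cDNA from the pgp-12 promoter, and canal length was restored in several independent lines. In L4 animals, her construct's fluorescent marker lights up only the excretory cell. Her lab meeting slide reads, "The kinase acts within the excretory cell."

Reporters for pgp-12, like those for glt-3, are also expressed in other embryonic tissues, and canals start growing in the embryo. Her rescue is therefore consistent with autonomy without establishing it. The risk is unmeasured, so she should image her construct in whole embryos throughout outgrowth. She should then confirm with the cleaner T28H11.8 promoter, driving either the cDNA or ZIF-1 to deplete ZF1-tagged kinase. Because endogenous ZIF-1 degrades tagged proteins in early somatic cells, depletion needs a tag-only, no-driver control, plus zif-1(gk117) if the kinase is needed early.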